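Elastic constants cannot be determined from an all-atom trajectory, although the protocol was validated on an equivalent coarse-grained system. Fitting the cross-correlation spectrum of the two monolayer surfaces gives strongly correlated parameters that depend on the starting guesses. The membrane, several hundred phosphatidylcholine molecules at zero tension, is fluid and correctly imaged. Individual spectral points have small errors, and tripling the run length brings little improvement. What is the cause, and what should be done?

The likeliest cause is that the box is too small. The monolayers undulate together only below a decoupling wavevector qd, which must be fitted alongside the bending and tilt moduli. Several hundred lipids span only 10 to 15 nm, leaving one or two distinct q values in that range. Longer runs sharpen those points but add no longer wavelengths. Coarse-grained monolayers can stay coupled to higher q, so a box validated with them need not transfer. For DPPC, qd is roughly 0.8 nm⁻¹ in CHARMM36 and 1.1 in MARTINI, but check it for your lipid and force field.

1. Confirm this by fixing one parameter at a series of values and refitting the rest. A flat chi-squared valley means that only a combination is determined. A clear minimum points to the optimiser, so rescale the parameters.

2. Fix tension at zero but leave qd free. Fit below 0.9qd, where you need more than three distinct q magnitudes, and check stability against the upper q cutoff. Systematic residuals suggest an unsuitable model or surface definition.

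3. Obtain independent information from the existing trajectory. Lipid director and tilt spectra can give bending and tilt moduli in boxes this small, and real-space splay and tilt distributions offer a cross-check. Use these to constrain the fit, keeping definitions consistent.

4. If the constants must come from the cross-correlation alone, enlarge the bilayer. For CHARMM36 DPPC, use at least 1,500 lipids, or 1,800 or more when aiming for 5% precision, and plan on a microsecond or longer. Tiling two by two halves the minimum q. Allow roughly eight times longer for the slowest mode to relax.

Before paying for that run, fit synthetic spectra with realistic noise to check that the proposed box is large enough.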